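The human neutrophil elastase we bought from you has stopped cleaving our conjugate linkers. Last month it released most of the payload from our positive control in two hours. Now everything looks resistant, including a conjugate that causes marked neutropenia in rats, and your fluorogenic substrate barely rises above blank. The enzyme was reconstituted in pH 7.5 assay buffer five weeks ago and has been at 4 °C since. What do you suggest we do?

The elastase has most likely lost activity in storage. At pH 7.5 it digests itself, and five weeks at 4 °C could explain both failed controls. Treat the recent resistant results as invalid.

Start with a fresh vial:

- Reconstitute according to its datasheet, typically in 50 mM sodium acetate, pH 5.5, with 150 to 200 mM NaCl, at 0.5 to 1 mg/mL.
- Freeze single-use aliquots in low-binding tubes at -80 °C, and dilute into assay buffer just before use.
- Compare old and fresh enzyme at about 10 nM with 100 µM fresh fluorogenic substrate, reading for 15 minutes alongside a blank.

If only the fresh enzyme works, storage was the problem. If neither does, remake the buffer, excluding serum and protease inhibitors, add 0.01% Tween 20 to limit adsorption, and check the reader settings. If it still fails, send us the lot number and traces so we can investigate.

Once your positive control cleaves within two hours again, repeat everything since its last good run. A quick substrate check on each assay day will catch any decline before you spend conjugate.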